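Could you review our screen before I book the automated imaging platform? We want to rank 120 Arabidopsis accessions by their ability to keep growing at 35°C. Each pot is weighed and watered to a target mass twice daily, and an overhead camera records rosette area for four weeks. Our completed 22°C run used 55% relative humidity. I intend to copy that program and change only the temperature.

Change the humidity too, to at least 80% for all four weeks. Watering to weight replenishes the soil, but roots may still fail to supply leaves quickly enough in hot, dry air. Accessions capable of growing at 35°C could then be scored as intolerant.

You can compare programs by their vapor pressure deficit in kPa, with T in °C and RH in percent:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

Your completed run was near 1.2 kPa. The copied program would impose 2.5, whereas 35°C at 80% gives a well-matched 1.1.

Send a logger around the platform at rosette height with the heating on. If it reads below 80%, add humidification and recheck the temperature. Start seedlings in cool conditions, identically for the runs you compare, and use the images to confirm that new leaves keep appearing.

The 80% figure comes from limited experience, so try a few pots first. Before calling an accession heat sensitive, compare its growth at two humidities at 35°C, and report humidity with your rankings.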